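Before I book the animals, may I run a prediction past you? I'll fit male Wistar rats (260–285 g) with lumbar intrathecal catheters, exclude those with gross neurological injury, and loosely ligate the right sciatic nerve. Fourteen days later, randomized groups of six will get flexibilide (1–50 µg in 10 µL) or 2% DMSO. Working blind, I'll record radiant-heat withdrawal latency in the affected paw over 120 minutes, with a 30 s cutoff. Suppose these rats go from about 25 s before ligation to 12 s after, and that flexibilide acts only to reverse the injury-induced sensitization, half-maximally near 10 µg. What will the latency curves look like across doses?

The injury lowers latency from 25 s to 12 s, leaving 13 s to recover. A drug that only reverses sensitization can therefore approach 25 s, and the 30 s cutoff should clip only occasional trials. Assuming full reversal is attainable and a Hill slope of one, peak latency is roughly 12 + 13 × dose/(dose + 10), with dose in micrograms.

Lumbar dosing could in principle weaken the hindlimb and delay withdrawal, and excluding catheter injuries would not detect that. However, it would require a second drug action, which the stated assumption excludes and nothing here suggests. A gait check after dosing would cover it, with mean latencies clearly above 25 s being a warning sign. The small amount of DMSO is unlikely to move latency appreciably and has its own control.

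Vehicle curves should thus stay near 12 s, while treated curves rise to rough peaks of 13 s at 1 µg, 16 s at 5 µg, 18.5 s at 10 µg, 21 s at 20 µg and 23 s at 50 µg. The lowest dose will probably be indistinguishable from vehicle, and the highest doses will overlap below the pre-injury baseline. Onset within tens of minutes is plausible, with higher doses lasting longer, but these figures cannot establish whether the effect fades by 120 minutes.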